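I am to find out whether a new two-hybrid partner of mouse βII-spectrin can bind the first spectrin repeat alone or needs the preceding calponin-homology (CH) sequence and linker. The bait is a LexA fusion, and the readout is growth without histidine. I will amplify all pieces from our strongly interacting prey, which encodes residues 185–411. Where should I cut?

Subdividing a protein into tidy units has a known weakness: one unit may carry its own brake, making a capable fragment look inactive. That requires the brake to be in the material being divided. In β-spectrin, the probable brake is the first helix of CH2. It survives a clean removal of CH1 and keeps paralemmin-1 binding faint until the prey starts inside CH2.

That helix lies within residues 169–184, however, and my template begins at 185. Nothing I amplify can contain it, and the parent already binds strongly.

I will therefore cut at the ordinary structural boundary, making one prey of the repeat alone and one of the preceding sequence with its linker. I will check expression and compare both with the parent across 0–200 mM 3-aminotriazole. If only the parent works, the site may straddle the junction.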